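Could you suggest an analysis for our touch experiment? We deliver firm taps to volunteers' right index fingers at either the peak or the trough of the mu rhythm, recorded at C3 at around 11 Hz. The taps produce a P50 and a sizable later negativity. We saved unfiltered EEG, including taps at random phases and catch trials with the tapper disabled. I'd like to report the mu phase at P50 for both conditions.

Keep that later negativity out of the phase calculation. A standard forward-backward filter can smear it into P50, making your conditions look nearly identical even when they were opposite at the tap. You should not read that as failed targeting.

1. Measure each volunteer's mu frequency f and, from the random taps, their P50 latency.
2. Extract unfiltered windows that stop at the tap and at P50.
3. Run an endpoint-corrected Hilbert transform on each. In its Fourier spectrum, set negative frequencies to zero and double the positive ones. Multiply by the complex response of a causal 0.75f to 1.25f band-pass, transform back and read the endpoint's angle.
4. Assess targeting from the tap angles. Report the P50 angles, expecting roughly opposite means.

This advice rests on auditory alpha, so test how far it carries over. Add your averaged random-tap response to the catch trials and compare both methods. If only the forward-backward phases collapse, simple addition is enough to cause it. Remember that filter lag makes the causal P50 value mostly a reflection of mu before the tap.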